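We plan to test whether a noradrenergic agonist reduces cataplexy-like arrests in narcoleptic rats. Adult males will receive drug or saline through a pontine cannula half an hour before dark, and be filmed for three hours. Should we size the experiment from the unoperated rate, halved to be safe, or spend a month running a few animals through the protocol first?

Spend the month. Your control animals undergo a substantial intervention, and a control that moves the outcome in the treatment's direction leaves the treatment less to do. Psychologists meet this when inducing feelings of detachment: their neutral nature video, watched alone in dim light, is itself mildly detaching, so the real induction looks weaker.

If implanting and infusing suppress your rats' arrests, a useful agonist could look worthless. In rats that is only a suspicion. In narcoleptic mice, on limited evidence, pontine cannulation with vehicle shortly before recording removes about 95% of arrests, probably through stress, while intraperitoneal saline leaves them near baseline. Large increases remain visible, but suppression hardly does.

Provisionally assume 5% of your unoperated rate, and check the design at 2% and 10%. Film pilot rats before surgery, after recovery without infusion, and after saline. Then size the experiment from their measured saline count.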